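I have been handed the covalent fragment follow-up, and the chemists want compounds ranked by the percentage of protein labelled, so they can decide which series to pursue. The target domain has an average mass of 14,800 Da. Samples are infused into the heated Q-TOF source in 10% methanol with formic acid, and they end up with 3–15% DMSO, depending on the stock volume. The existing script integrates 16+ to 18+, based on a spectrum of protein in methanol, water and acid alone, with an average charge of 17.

My ranking depends on peak areas, so the windows come first. I might expect DMSO to add charge as it concentrates in the droplets, but at roughly 5–15% it can remove charge, even from acid-unfolded protein. Near 15% I could lose two or three charges. The script would then integrate the envelope's weak edge, giving poor labelling ratios in the wells with the most stock. The evidence is narrow and labs disagree, so I need to measure this here.

1. For 10–15% DMSO, I will estimate the centre as 17 times 0.85–0.9, or about 15+.

2. I will infuse protein in the exact sample solvent with the final source settings and record the whole envelope. This matters most.

3. Because DMSO varies, I will scan it by merging a constant protein flow with DMSO and diluent streams, changing their ratio at constant total flow. About forty one-second steps should do. I must correct for dilution and transit delay, and flush between runs because DMSO lingers in tubing.

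4. At each level I will calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. I will select the adjacent states with the greatest summed intensity, checking that they include the tallest peak and that moving one charge either way does not increase the sum.

5. I will convert with m/z = M/z + 1.007, using the average mass without any acid-released cofactor. For unlabelled protein, 15+ falls at 987.7. For labelled protein, I add the adduct mass to M.

6. I will rerun the DMSO-free control to detect carryover.

Then I can sum both forms over the states chosen for each well's DMSO level and calculate 100 × labelled/(labelled + unlabelled), assuming they respond similarly. Only those percentages will go into the ranking.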